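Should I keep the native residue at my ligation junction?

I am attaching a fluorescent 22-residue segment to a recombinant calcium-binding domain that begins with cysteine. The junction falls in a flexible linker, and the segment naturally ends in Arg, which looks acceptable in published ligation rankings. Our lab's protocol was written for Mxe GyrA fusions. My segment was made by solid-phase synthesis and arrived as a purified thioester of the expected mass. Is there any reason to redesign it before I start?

Best answer: Keep the Arg and go ahead.

The last residue needs extra thought when a fragment is expressed as an Mxe GyrA fusion. There, Arg, Lys or Gln can let the fusion hydrolyze inside the bacteria, sometimes wasting nearly half of it before harvest. That makes Gly a sensible first choice in a flexible linker, although experience varies between labs and a harvest gel is needed to check it.

Your segment came from a synthesizer. It was never attached to an intein or exposed to a growing cell, so that loss cannot occur. Changing the residue would cost you another synthesis and introduce a mutation.

Set up an ordinary small ligation near pH 7 with a thiol catalyst, keeping the cysteine reduced and both partners as close to 1 mM as solubility permits. Dissolve the thioester just before use. Follow product formation by gel or LC-MS, and scale up once conversion is adequate. Finally, confirm that the purified product still binds calcium.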